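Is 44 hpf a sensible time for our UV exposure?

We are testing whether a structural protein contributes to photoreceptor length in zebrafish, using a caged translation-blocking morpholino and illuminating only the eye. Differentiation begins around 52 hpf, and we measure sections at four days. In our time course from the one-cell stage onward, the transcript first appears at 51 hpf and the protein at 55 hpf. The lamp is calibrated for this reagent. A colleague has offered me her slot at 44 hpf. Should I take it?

Yes, take the slot and illuminate at 44 hpf. That frees the morpholino several hours before its target appears, so it will be ready to block translation from the start.

Uncaging shortly before an event causes trouble when the cells already contain the protein. A morpholino only stops new synthesis, and the old supply goes on working until it decays. That is the likely reason why polarity proteins, which are present in the retina much earlier, can call for illumination nearly a day before photoreceptors differentiate.

Your transcript does not appear until 51 hpf, and the protein follows at 55. At 44 hpf there is no supply to run down, so moving the exposure to the previous day would gain you nothing.

Proceed with the normal controls. Keep injected siblings in the dark until fixation to check for leakage, and illuminate some uninjected embryos to check for light damage. Confirm knockdown by staining once controls express the protein, then count the photoreceptors and measure their lengths at four days as planned.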